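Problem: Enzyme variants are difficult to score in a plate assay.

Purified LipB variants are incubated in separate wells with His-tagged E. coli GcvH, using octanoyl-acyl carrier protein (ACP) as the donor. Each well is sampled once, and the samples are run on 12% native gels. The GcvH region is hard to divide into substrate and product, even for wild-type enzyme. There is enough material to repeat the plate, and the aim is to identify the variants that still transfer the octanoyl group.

Remedy: Move the readout to ordinary 12% SDS-PAGE, and score the lower GcvH band as product.

This option is easily overlooked because 126 Da on a 16 kDa protein should give an undetectable upward shift. However, GcvH is small and acidic and binds SDS poorly, so its mass is a bad guide to its mobility. The octanoylated form runs visibly ahead of the apo form, with better separation than a 12% native gel provides. The reason for the shift is unproven.

1. Prepare reference product with 5 µM wild-type LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Incubate for two hours at 30 °C and confirm the product by intact mass.
2. Mix quenched reference product with apo protein. Adjust the load and run length on a 12% SDS gel until you see two clean bands.
3. Repeat the plate, stopping every well after the same interval with SDS loading buffer to 1× final. Keep the samples at −20 °C.
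4. Run them beside apo, no-enzyme and donor-only controls. The last is essential here because E. coli ACP appears near 18 kDa, about twice its true mass, and can pass for GcvH. Identify bands from these controls, since the ladder can mislead.
5. For each lane, calculate the fraction modified as lower / (upper + lower), leaving out LipB and ACP. If ACP overlaps either GcvH band, do not quantify that lane.
6. Treat the scores as qualitative until you have calibrated them with known mixtures. For variants of interest, quench separate aliquots in 0.1% trifluoroacetic acid and run C18 HPLC with an acetonitrile gradient. Integrate at 220 nm, where apo-GcvH is the earlier of the pair. Use HPLC for any kinetic constants.

Keep native PAGE for distinguishing the apo, holo and octanoyl forms of ACP itself.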